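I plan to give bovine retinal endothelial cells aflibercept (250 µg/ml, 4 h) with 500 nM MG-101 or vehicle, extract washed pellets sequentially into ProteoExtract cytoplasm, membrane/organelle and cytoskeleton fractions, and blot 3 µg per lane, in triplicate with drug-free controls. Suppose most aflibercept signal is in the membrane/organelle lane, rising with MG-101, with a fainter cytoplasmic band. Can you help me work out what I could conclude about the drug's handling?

I'd start with where a large, water-soluble Fc fusion can go. Endocytosis leaves it inside vesicles, so a dominant membrane/organelle band makes sense. That fraction also includes plasma membrane, which makes me wonder about drug stuck to the surface. Some may be, but surface binding would have to increase with a protease inhibitor to explain the result. Preservation of an internal pool is much simpler.

Next I'd ask what MG-101 inhibits. It is often called a calpain inhibitor, but it also potently inhibits cathepsins B and L, while substantial proteasome inhibition generally needs micromolar concentrations. At 500 nM, and with the cargo inside vesicles, cathepsins are the likeliest relevant targets. Increased uptake or reduced export could also raise the signal, but both require an additional, indirect effect.

The cytoplasmic band needs more care. The medium contains 250 ng of drug per microlitre, so tiny amounts surviving the washes could be visible, and they would emerge in the first extract. Slight endosome rupture during extraction would do the same. Either could easily explain a faint band, and drug-free controls would reveal neither. Loading 3 µg per lane also compares enrichment, so I'd need each fraction's total protein yield to calculate the distribution per cell.

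I would conclude that cell-associated aflibercept is enriched in membrane-bound compartments, most likely endosomes and lysosomes, and that some is normally degraded by MG-101-sensitive proteases, probably cathepsins. I wouldn't claim entry into the cytosol or estimate how much is recycled versus degraded. A 4 °C exposure would gauge surface binding and carryover, a soluble luminal marker would reveal organelle leakage, and a washout chase with and without MG-101 would confirm slower degradation.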